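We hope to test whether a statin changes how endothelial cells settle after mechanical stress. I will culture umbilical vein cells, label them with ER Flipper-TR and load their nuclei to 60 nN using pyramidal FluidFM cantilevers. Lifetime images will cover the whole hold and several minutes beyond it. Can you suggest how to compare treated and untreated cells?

The usual first move is fitting a decay from retraction onward. Yet in HeLa, pyramid withdrawal at this force pushes lifetime up further. Endothelial cells need their own check. With identical hold and retraction settings in both groups, measure each cell's change from the last contact frame to the next, for ER, envelope and contact site individually. If it is flat or downward, proceed. If it jumps beyond the hold's trend and noise, don't fit it as settling. Use sharpened cylinders instead, bearing in mind that they deform nuclei more and pierce at lower forces.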